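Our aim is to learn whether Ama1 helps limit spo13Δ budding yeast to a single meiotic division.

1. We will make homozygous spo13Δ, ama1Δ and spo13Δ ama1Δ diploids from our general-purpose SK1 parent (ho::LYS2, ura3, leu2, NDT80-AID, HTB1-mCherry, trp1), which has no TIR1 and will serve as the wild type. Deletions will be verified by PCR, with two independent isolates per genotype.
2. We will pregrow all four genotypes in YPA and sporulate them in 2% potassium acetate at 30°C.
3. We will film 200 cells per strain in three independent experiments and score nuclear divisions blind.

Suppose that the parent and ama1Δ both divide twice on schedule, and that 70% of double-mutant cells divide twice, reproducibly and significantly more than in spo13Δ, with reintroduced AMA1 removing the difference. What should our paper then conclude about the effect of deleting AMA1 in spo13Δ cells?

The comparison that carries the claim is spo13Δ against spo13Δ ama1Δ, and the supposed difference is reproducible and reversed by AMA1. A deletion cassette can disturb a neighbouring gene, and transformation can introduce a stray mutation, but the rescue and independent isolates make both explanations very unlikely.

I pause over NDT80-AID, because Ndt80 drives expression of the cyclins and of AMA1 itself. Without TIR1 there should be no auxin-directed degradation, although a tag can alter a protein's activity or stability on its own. Would any of our controls reveal that? Normal timing in the parent and ama1Δ shows only that there is enough Ndt80 when Spo13 is present. Without Spo13, the choice between stopping and dividing again may depend much more closely on the supply of cyclins and Ama1. Every strain carries the tag, so our double mutant could really be a triple mutant, and we have no comparison showing what the two deletions do alone. Restoring AMA1 proves that its loss is needed for the difference, while leaving open whether the tag is needed too.

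I would cross untagged NDT80 into spo13Δ and spo13Δ ama1Δ and score the homozygous diploids alongside their tagged counterparts. If the increase persists, we can credit the AMA1 deletion by itself. If it disappears, we must report a joint effect of the deletion and the tag. Until then, the paper should say only that deleting AMA1 increases second divisions in spo13Δ cells carrying NDT80-AID, and that this may not hold with normal Ndt80.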